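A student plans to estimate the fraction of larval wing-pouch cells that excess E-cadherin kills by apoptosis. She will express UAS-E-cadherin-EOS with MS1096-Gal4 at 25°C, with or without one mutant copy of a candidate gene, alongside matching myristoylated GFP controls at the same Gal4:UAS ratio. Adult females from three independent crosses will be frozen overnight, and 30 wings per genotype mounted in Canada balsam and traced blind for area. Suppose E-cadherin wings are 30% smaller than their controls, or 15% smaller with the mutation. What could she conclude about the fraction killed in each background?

The difficulty is the distance between a dying larval cell and a traced adult wing. An apoptotic cell is extruded and cleared within hours, and its neighbours can divide to replace it. Discs can lose a large share of their cells and still make nearly normal wings, so much of the killing may leave no trace in area.

Area can also disappear without larval death. Excess E-cadherin can alter junctional tension and growth signalling, changing cell number and size, and expression continues into pupal development. MS1096 is also stronger dorsally, so wings may cup and fold when mounted. These effects could plausibly rival the whole 15-point difference. Cells just 8% narrower in each direction would give 15% less area, and the GFP controls would not correct for that.

She therefore cannot infer the fraction killed in either background, even as a bound. She can say that the mutation halves the adult area deficit, which could happen with identical apoptosis. To assess death, she should stain staged discs for cleaved Dcp-1 and score the positive fraction of the pouch, remembering that this is a snapshot rather than a cumulative toll. Wing hair density would separate cell size from number, and co-expressing p35 would test how much of the deficit depends on caspases.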